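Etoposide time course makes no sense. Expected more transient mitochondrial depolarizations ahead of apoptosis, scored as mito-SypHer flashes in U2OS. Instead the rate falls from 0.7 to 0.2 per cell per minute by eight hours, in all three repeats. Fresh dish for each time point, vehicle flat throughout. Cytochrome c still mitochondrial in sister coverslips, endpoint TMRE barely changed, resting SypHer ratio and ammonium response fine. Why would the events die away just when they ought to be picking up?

The depolarizations may not be dying away. A flash is the matrix pH response to one, and early apoptotic stress can weaken that coupling before cytochrome c release, possibly through OPA1. Endpoint TMRE and ammonium controls would miss this.

Evidence for uncoupling is mixed, so check it in U2OS. Record SypHer and non-quenching TMRE together, at least once per second, at zero, four and eight hours. Detect reversible drops in TMRE alone, then report their frequency and the fraction with a simultaneous flash. Vehicle should be around 90% or higher. A falling fraction with steady or rising frequency means flashes are undercounting depolarizations.

Reduced respiration is also possible, since TMRE can hold steady despite lower flux, so measure oxygen consumption in parallel. Stress hyperfusion could also merge many small events into fewer large ones. Check your existing movies for shrinking amplitudes, larger event areas and elongation.

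If depolarizations also fall, extend to 24 to 48 hours, since eight is early for U2OS apoptosis, though etoposide kills through Bax/Bak, which needs no preceding flickers.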